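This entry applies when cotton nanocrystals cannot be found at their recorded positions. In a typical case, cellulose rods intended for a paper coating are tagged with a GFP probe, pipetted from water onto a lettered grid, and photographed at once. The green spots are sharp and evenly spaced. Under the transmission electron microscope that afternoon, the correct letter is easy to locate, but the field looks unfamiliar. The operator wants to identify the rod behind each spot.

Most people first add fiducial beads, but these only align whole images, whereas drying moves and clumps individual rods. Drying before photography sacrifices much of the fluorescence.

Remake the grid with 1% gelatin, which holds rods separate and glowing yet visible by electron microscopy. Blend equal masses of 2% gelatin and 0.002 mg/mL labeled crystals, heat for 15 minutes at 45 °C, and cool. Apply 5 µL, blotting after 2 minutes. Photograph immediately, let dry, and transfer without washing or staining. Experience is limited to bacterial cellulose, so check that your cotton rods keep their neighbors.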